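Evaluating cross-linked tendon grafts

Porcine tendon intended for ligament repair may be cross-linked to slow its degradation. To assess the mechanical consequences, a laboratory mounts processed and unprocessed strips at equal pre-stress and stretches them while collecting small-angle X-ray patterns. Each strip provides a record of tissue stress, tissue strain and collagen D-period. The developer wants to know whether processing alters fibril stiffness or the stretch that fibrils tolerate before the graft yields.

Compare the starting period, D₀, between groups, and work in absolute D if the difference is appreciable beside the control extension to yield. Strain calculated from each strip's own D₀ cannot distinguish a shorter start from a longer finish. The ambiguity can be large, because methylglyoxal can shorten the period by 1–2 nm, comparable to the whole pre-yield extension of a native fibril. That estimate rests on limited evidence from heavily treated rat tendon, so measure the shift for your own tissue and reagent.

Where a shift exists, plot each strip's stress against D. Define yield identically throughout, for example by a 0.2% offset, and inspect the peaks for splitting. Report the treatment differences in starting period, yield period and extension with confidence intervals, including batch as a factor.

Express stiffness in MPa/nm as the steepest slope of smoothed fibril stress against D. Provided the matrix carries little load, fibril stress is tissue stress divided by the graft's fibril area fraction. Percentage strain remains a useful secondary description of movement after mounting.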